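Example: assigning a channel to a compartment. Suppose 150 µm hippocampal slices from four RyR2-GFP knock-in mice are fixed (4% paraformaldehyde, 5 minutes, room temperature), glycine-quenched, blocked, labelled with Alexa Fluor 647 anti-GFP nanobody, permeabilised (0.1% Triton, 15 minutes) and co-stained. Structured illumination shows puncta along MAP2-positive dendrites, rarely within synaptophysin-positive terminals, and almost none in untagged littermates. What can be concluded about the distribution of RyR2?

The obvious reading is that RyR2 in these neurons lies mainly in dendrites, with little in presynaptic terminals. The knock-in reports receptor expressed from its own locus, and the nearly blank untagged littermates show that the puncta depend on the GFP tag.

Could fixation have produced this distribution? Paraformaldehyde can dim GFP and slightly distort fine membranes. However, the signal here comes from Alexa Fluor 647, so it does not depend on GFP's brightness, and the dendritic labelling shows that the nanobody still recognises its target. To give the wrong compartment, fixation would have to move a membrane-embedded channel of over 2 megadaltons from terminals into dendrites, or selectively destroy it in terminals. Five minutes of cross-linking offers no plausible route for such a transfer, and the synaptophysin staining shows that terminals are still there to be scored. Any local distortion would be expected to affect the exact size and shape of puncta, while leaving them in the same neuronal process.

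The straightforward conclusion therefore holds. In the regions imaged, RyR2 forms puncta predominantly along dendrites and is rarely detectable in synaptophysin-positive terminals. As RyR2 is an endoplasmic reticulum channel, these puncta most likely represent receptor clusters on dendritic ER, consistent with a mainly postsynaptic role in calcium release.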